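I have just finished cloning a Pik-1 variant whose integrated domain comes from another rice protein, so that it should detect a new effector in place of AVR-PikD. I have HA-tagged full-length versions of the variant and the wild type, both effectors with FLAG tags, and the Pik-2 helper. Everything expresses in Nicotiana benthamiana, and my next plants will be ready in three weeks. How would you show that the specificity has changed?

Most people would pull down the variant and expect AVR-PikD to vanish. It may persist through the unchanged parts of Pik-1, making a successful swap look unsuccessful. Use your three weeks to build Pik-1 without its integrated domain, and run all three receptors against both effectors on your first blot. Base your verdict on cell death with Pik-2, including controls omitting effector or helper. If only the new effector activates the variant and binds its purified domain, you have your switch. An AVR-PikD band shared with the deletion does not overturn it.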